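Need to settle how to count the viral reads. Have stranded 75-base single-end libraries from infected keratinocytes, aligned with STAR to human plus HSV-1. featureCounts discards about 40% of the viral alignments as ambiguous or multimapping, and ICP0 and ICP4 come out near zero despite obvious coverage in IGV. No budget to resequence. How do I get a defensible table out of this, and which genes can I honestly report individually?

You can fix this without resequencing. ICP0 and ICP4 lie in the inverted repeats, so their reads map twice and get discarded. The ambiguity mostly comes from nested transcripts sharing 3′ ends.

- Mask the terminal repeats, TRL and TRS, remove their annotations and realign. Each repeat gene then gets one count covering both copies. Alternatively, use -M --fraction on the existing BAMs and sum the copies.
- Confirm strandedness on host genes. It's usually -s 2 for dUTP libraries, and it separates ICP0 from LAT.
- Merge each same-strand overlapping family into one feature, using transcript boundaries. Avoid -O alone, which counts shared reads repeatedly.

You can generally report ICP0, ICP4, UL54, UL29, UL23, UL30 and UL48 individually. Typical groups include UL39/40, UL44/45, UL46/47, US5/6/7, US8/8A/9 and US10/11/12. Derive the full list from your strain's transcript annotation.

The longest member of a family can also be estimated from its unique 5′ region, provided coverage isn't strongly 3′ biased. The shorter members have no unique sequence, so leave them grouped. Late read-through can blur even standalone genes, so inspect the important ones in IGV.

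Label each row as gene, unique region or cluster, and report the remaining unassigned fraction. Give each sample's viral read percentage too, since host shutoff undermines standard normalisation.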